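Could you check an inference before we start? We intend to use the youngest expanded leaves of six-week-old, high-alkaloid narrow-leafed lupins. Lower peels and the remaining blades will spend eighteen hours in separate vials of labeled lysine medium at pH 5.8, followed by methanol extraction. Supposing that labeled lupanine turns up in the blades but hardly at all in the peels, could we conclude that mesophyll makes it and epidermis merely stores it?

That argument rests on a negative result from tissue kept outside its normal surroundings. Such a negative is informative only if the tissue still works and holds on to its product. Otherwise a true source and a nonsource give the same answer.

Your peels fail that condition. They lose nearly all the alkaloid they started with in a third of your incubation time, although the epidermis is a major producer in the leaf. Cell death, metabolism and export are all possible explanations. The blades also retain their upper epidermis, so their signal needn't come from mesophyll. Neither half of your conclusion would follow.

Reverse the order of operations. Supply 5 mM labeled lysine to whole leaves through the cut petiole, then peel and snap-freeze at 0, 6, 10, 18 and 24 hours, with at least three leaves each time. For mesophyll with some veins, freeze part of the remainder on a slide over dry ice, upper side down, and scrape the exposed face. Ask which tissue leads early in labeled lupanine and percent labeling, and whether its labeled lysine could account for that. Before naming it as the source, confirm by quantitative PCR that it expresses the biosynthetic genes.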